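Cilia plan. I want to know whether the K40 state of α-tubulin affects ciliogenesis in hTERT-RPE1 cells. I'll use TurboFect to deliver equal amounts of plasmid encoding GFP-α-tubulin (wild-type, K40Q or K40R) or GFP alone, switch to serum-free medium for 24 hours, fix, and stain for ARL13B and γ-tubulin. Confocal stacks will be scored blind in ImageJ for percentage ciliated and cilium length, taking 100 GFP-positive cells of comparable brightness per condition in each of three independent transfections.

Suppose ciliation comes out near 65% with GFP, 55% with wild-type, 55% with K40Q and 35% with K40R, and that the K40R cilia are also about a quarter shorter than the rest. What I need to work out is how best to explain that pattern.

I first wonder what extra α-tubulin does apart from presenting a different residue 40. Without added β-tubulin it could compete for folding factors and partners, and its GFP tag could hinder assembly. That may explain the fall from 65% to 55%. But all three tubulin constructs carry that burden, and comparable brightness means roughly comparable doses. To explain a further 20 points, K40R would need to be about three times as disruptive as wild-type at the same level. A conservative substitution in a flexible luminal loop is unlikely to do that through misfolding or subunit imbalance.

Next I go through the handling. TurboFect and plasmid DNA stress cells, serum withdrawal drives cell-cycle exit, and fixation can dim GFP or alter apparent cilium length, but these apply equally to the three tubulin constructs. ARL13B marks the ciliary membrane and γ-tubulin the basal body, so neither stain depends on K40 acetylation, and K40R cilia should not simply be harder to see.

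The substitution itself also does more than one job, since arginine prevents other lysine modifications, including methylation. However, glutamine prevents those too, and K40Q behaves like wild-type. Merely losing the lysine therefore explains the pattern poorly, while losing the neutral, acetyl-like state fits it. I would not expect K40Q to exceed wild-type, because wild-type tubulin in the axoneme is already heavily acetylated.

My best explanation is that tagged tubulin overexpression carries a modest cost, and that non-acetylatable K40R additionally impairs cilium formation and elongation, giving 35% against the proper wild-type baseline of 55%, with cilia a quarter shorter. K40Q substitutes adequately for acetylated tubulin. I would present this as support for K40 acetylation promoting ciliogenesis, bearing in mind that these are mimics acting alongside endogenous tubulin, and that a 24-hour endpoint cannot distinguish slower assembly from a lasting deficit.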